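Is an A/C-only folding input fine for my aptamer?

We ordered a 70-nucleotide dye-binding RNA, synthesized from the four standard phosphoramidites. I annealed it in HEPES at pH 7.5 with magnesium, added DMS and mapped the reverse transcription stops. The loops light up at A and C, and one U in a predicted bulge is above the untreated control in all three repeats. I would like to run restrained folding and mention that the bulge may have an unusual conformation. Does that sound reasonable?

Most people would subtract background, normalize and fold using the A and C values, and that is right for your sample.

The time to hesitate over a reactive U is when the RNA comes from cells. There it might be pseudouridine, which looks like U in sequencing and may react more readily with DMS. Reports on that are limited and inconsistent, so anyone with cellular material should check the site by mapping with the carbodiimide CMCT before crediting the fold.

Your aptamer was built chemically from standard monomers, so that position is ordinary uridine. There is no reason to do modification mapping.

Go ahead and enter G and U as missing in the restraint file, then see whether the predicted structure leaves your strongest A and C sites unpaired. Show the U band separately in the figure, since it is reproducible. Your proposed comment is fair, because local surroundings can make a normal uridine reactive. Just keep the word "may", as the band does not reveal which conformation the bulge adopts.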